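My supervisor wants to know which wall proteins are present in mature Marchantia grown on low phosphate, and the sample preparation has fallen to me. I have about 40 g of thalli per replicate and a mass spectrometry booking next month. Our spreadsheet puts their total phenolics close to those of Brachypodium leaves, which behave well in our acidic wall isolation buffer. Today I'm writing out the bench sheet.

That phenolics figure tempts me to copy the grass recipe, but it doesn't predict browning. Marchantia darkens badly at low pH even with DTT, probably through wall-retained phenolics and plentiful oxidizing enzymes. A desalting column won't take the products out, so I have to prevent them.

My first line will read, "Before crushing anything, add 10 mM TCEP alongside 20 mM DTT and PVPP, then correct to pH 4.6." TCEP still functions at that acidity. I can't promise extra protein, since the evidence is mostly about color, so I'll inspect a pilot by SDS-PAGE.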